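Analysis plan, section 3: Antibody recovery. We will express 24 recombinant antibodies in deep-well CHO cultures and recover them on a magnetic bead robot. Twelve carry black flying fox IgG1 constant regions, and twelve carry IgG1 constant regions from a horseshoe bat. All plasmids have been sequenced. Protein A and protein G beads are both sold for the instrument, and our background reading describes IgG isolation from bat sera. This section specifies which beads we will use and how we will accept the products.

The customary approach is to copy the ligand used for serum, but this can wrongly exclude protein A. Serum results pool whatever subclasses are present, while each of our wells contains one, and that distinction holds on beads as it does on columns. Flying fox serum IgG favours protein G, yet recombinant black flying fox IgG1 can be recovered with either ligand.

Assignment. We will label each published binding claim as concerning whole serum or a defined subclass. The flying fox constructs will start on protein A. We will align the horseshoe bat Fc with human IgG1 and inspect the residues contacting each ligand at the CH2–CH3 junction. A largely conserved protein A footprint will justify a pilot, even with a few substitutions. This is only a prediction until the pilot confirms it.

Capture. Clarified supernatant will be added below bead capacity. We will wash in 25 mM Tris, 25 mM NaCl, pH 7.4, elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise promptly and exchange into PBS.

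Decision rule. We will retain the unbound liquid and compare its heavy chain content with that of the input and eluate, correcting for volume. Light chain will not be scored, because it can be secreted free. Substantial unbound intact antibody after adequate mixing will trigger a change to protein G, which typically requires harsher elution at pH 2.7.

Acceptance. Products must show reduced bands near 50 and 25 kDa, allowing small shifts from human chains, and a size-exclusion peak matching human IgG1. Antigen binding will be confirmed with a secondary antibody tested on each backbone. Low signal alone will not be classed as purification damage, since anti-bat reagents vary.

Limits. Direct support covers only one bat subclass. We will measure recovery and will not assume equal yield or capacity between ligands.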